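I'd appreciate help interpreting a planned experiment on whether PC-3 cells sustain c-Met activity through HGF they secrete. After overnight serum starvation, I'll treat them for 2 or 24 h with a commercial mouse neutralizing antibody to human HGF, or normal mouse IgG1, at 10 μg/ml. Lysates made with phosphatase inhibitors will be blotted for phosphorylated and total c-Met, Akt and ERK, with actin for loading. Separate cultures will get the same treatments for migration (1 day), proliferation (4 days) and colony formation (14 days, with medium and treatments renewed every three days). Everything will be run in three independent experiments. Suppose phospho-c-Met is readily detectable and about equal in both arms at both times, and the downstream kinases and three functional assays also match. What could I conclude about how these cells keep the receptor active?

My first question is whether the antibody could simply have failed. At 10 μg/ml it is about 67 nM, against roughly 0.01 to 0.1 nM HGF if the medium holds a few ng/ml. That is around a thousandfold excess, and IgG is stable for days in culture, so degradation or loss to plastic would have to be almost complete to matter. Failure seems unlikely for an established neutralizer, and blocking recombinant HGF on responsive cells would confirm the lot.

Could the handling create the signal in both arms? Control IgG1 should do nothing to c-Met, and phosphatase inhibitors added at cold lysis mainly preserve existing phosphorylation. Starvation does remove serum proteases that activate pro-HGF, so the blots could understate a loop that operates in serum. But that would not explain the phosphorylation that remains, and matching growth and colony results, assuming those cultures contain serum, argue against an important hidden loop.

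What concerns me more is where the antibody can go. It stays outside the cell, whereas HGF and c-Met pass through the same secretory pathway. Any productive encounter inside would be untouched at every dose and time, so all the readouts share one blind spot. Such a loop would need HGF to be processed, which makes it less than a default explanation, but these data cannot separate it from activation through receptor abundance, integrins or other kinases.

I would conclude that PC-3 cells most likely maintain c-Met phosphorylation without needing secreted, antibody-accessible HGF, and that the measured behaviours don't need it either. I would not claim that activation is wholly ligand-independent, or that c-Met is dispensable. HGF knockdown or knockout would test for an internal ligand, and a selective c-Met kinase inhibitor would show whether the receptor actually drives Akt, ERK, migration and growth.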